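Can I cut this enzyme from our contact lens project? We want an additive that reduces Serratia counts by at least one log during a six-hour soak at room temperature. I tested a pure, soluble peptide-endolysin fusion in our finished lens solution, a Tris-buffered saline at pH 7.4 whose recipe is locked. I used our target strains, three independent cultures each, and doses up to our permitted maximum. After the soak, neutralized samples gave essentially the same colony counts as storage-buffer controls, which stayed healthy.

A quick write-up saying "this enzyme is inactive" would claim more than you measured, but cutting it from the project is right.

A negative in Tris at pH 7.4 can mislead when that buffer is merely a convenient screening medium. Some fusions fail there, even without salt, yet kill in HEPES at the same pH or in slightly more alkaline Tris. Someone free to choose the formulation should compare buffers, pH values and exposure times before giving up.

Your recipe is locked, however, and you tested in the product itself. Killing in dilute HEPES after twelve hours would not help anyone soaking lenses in your solution for six, so a wider screen cannot change your decision.

Finish the ordinary analysis. For each strain, dose and culture, calculate log10(control CFU/treated CFU) at six hours and compare it with your one-log requirement. Essentially equal counts give values near zero. Record "no detectable killing in the finished lens solution," along with the strains, doses, temperature and soak time, and move on to the next candidate.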